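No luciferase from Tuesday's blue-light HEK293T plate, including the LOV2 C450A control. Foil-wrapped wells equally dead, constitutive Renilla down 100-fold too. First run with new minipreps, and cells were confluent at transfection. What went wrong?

The transfection almost certainly failed, since Renilla collapsed too and the foil-wrapped wells rule out light damage.

- The new minipreps are my first suspect, through endotoxin or overestimated DNA. Check concentration and integrity on a digest gel, and remake them with a transfection-grade kit.
- Confluence probably contributed, though it rarely costs 100-fold alone. Transfect at 60 to 80%.
- Failed lysis or detection is less likely. A known positive lysate checks the substrates and reader.

Before repeating the illumination, compare old and new DNA on subconfluent cells, using about 100 ng per well in a 96-well plate, including 10 ng of a trusted GFP plasmid. If only old DNA works, replace the preps. If both work, blame confluence. If neither gives green cells, use fresh transfection reagent and thaw new cells.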